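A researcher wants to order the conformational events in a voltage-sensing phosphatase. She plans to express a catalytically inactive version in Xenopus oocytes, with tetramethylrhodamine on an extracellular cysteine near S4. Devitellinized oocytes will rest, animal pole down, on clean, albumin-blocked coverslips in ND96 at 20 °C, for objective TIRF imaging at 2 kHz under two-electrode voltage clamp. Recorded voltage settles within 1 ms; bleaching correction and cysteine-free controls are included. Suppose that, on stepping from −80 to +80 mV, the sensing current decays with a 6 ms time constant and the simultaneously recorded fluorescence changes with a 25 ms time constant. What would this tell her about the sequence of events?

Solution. The tempting inference is that charge moves first and a slower rearrangement near S4 follows. It requires both signals to come from equivalent molecules experiencing the same voltage step. Bleaching and background labelling are covered by the controls, and 2 kHz sampling easily resolves either time constant. Catalytic inactivity also removes progressive phosphoinositide depletion as a source of slow change.

Next consider where each signal originates. Sensing current comes from the whole oocyte, most of which faces open bath. TIRF collects only from membrane within roughly 100 nm of the coverslip. To charge that membrane, current must travel sideways through the thin saline layer between the devitellinized cell and the glass. The electrodes report the interior relative to the bath, so settling within 1 ms does not establish the voltage across this patch. Albumin blocking may reduce adhesion, but does not guarantee a wide conducting gap.

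An estimate shows whether this matters. For a circular contact, the slowest charging time is approximately the cleft's sheet resistance times capacitance per area times radius squared, divided by 5.8. Assume saline resistivity of 80 ohm centimetres, a radius of 300 µm and 4 µF per square centimetre, allowing for membrane folding. A 100 nm gap gives about 5 ms, and a 20 nm gap about 25 ms. The sensors' own mobile charge adds further load. The geometry is uncertain, but plausible values could explain much or all of the lag, while the patch's small, slow current could go unnoticed in the total.

A genuine later transition remains possible, since a fluorophore can report motions that carry little charge. The deciding check is to record the same construct by conventional epifluorescence from membrane freely exposed to the bath. Persistence of the 25 ms component would support a subsequent rearrangement, whereas acceleration towards 6 ms would implicate the cleft.

As measured, the result does not establish a sequence. Delayed charging is a substantial risk, and she should withhold any ordering until that comparison is made.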